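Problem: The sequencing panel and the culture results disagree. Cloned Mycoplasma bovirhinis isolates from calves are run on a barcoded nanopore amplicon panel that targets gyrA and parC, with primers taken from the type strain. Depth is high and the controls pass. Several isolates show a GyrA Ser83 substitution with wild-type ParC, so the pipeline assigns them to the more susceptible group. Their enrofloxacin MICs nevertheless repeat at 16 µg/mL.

Likely cause: The panel misses parC′, a homolog whose protein is roughly three-quarters identical to ParC. Most Japanese isolates carry it, usually alongside parC, and the Ser80 substitution often lies only there. Extra depth cannot recover a gene that the primers never amplified.

Remedy:

1. Sequence the genome of a discordant isolate. Search it with ParC using tblastn and genetic code 4, keeping divergent hits other than GyrA.
2. Design separate 450–550 bp amplicons covering GyrA codons 70–90 and codons 67–87 of each ParC homolog, in E. coli numbering. Put primer 3′ ends on flanking differences between the homologs, and verify both products from an isolate carrying both.
3. Run all three reactions on every isolate. If neither homolog amplifies, the test is invalid.
4. Call low susceptibility when GyrA Ser83 is substituted together with Ser80 in either homolog. Call higher susceptibility only if every homolog present is wild type, and measure MICs for other combinations.

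The evidence for parC′ is an association from one country, so check some revised calls against your own MICs.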